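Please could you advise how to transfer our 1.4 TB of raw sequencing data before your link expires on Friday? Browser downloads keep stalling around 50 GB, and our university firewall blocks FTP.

Please use a command line downloader over HTTPS, which avoids the FTP block and resumes after interruptions. Ideally, run it on your university's cluster or a wired server with at least 2 TB free. Put the direct file links in urls.txt, one per line, and run this inside tmux or screen so that it survives logging out:

wget -c --tries=0 --read-timeout=60 -i urls.txt

If it stops, rerun the same command to continue. Try one file first, because a tiny HTML download usually means that the link points to a login page or needs your credentials. If it also stalls near 50 GB, check your disk quota and ask IT about proxy limits.

Start today if you can. The transfer takes about 31 hours at a sustained 100 Mbit/s, or three to four hours at gigabit speed. If it is slow, aria2c with -c -j 4 -i urls.txt fetches four files at once.

If the first hour's rate suggests you will miss Friday, ask us straight away about extending the link. Other options to raise with us are Globus, which suits this volume if your university has an endpoint, or a shipped drive if the network is the obstacle.

Before the link expires, verify the files with md5sum -c against our checksums (request these if you have none), then make a second copy.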